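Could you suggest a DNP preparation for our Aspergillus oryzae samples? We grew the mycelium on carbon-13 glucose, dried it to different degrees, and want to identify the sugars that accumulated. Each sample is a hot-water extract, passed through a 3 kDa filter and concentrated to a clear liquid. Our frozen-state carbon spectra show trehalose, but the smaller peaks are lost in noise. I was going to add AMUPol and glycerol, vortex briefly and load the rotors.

The usual preparation is simple mixing, which can fail with intact mycelium because the radical apparently cannot penetrate the dense wall unless the two are ground together. Your filtered extracts contain no walls, however. The sugars and radical will share one solution, so grinding would add nothing.

Go ahead and vortex. Adjust each extract to 10 mM fresh AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), transfer it to a sapphire rotor and cool it to about 100 K. Measure the microwave on/off ratio on a sugar peak clear of glycerol, then choose your scan count.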